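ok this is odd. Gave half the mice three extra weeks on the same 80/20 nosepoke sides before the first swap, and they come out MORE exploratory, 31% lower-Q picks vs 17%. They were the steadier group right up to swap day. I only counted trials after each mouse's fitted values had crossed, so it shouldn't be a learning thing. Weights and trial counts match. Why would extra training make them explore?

They're probably perseverating. Once the fitted values cross, the lower-Q option is the old side, so every habitual return gets scored as exploration. Your filter doesn't remove this, because Q-values adapt quickly while habit can linger for dozens of trials. Their steadiness before the swap fits that too.

I'd check these in order:

- Compare lower-Q picks on the pre-swap plateau, where habit and value agree. Generally more random mice should score higher there too.
- Habit predicts long runs on the old side despite losses, whereas exploration predicts brief, scattered visits. Plot raw choices from the swap and compare run lengths.
- Refit all trials with a choice trace per side, starting at zero. Each trial, add η(c − H) to the trace H, where c is 1 if chosen and 0 otherwise. Use P(old) = logistic(βΔQ + κΔH), taking old minus new and fitting η. Higher κ suggests habit, lower β randomness.
- The fitted values may cross too early if overtrained mice update slowly after unrewarded pokes. Allow separate rates by group and for rewards and omissions, keeping the trace because these won't remove habit. Compare the fitted crossing with when each mouse actually switches.
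- If the overtrained mice cross later, more of their counted trials fall where the values are nearly tied. Compare groups at matched value differences.

If the gap disappears once mice reach, say, 80% new-side choices over 30 trials, report slower reversal after overtraining. A surviving gap could still be habit. The trace isn't a guaranteed fix either, so simulate groups differing only in habit, then only in randomness, on your schedule. If your analysis can't separate them, report a "lower-value choice rate" with both interpretations.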